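Anyone culturing bone precursor cells might take a healthy, untreated dish as a picture of normal life. For several hours after replating, however, MC3T3-E1 cells display a stress signal that undisturbed cultures largely lack. More generally, a sample that has received no experimental treatment has still received its preparation.

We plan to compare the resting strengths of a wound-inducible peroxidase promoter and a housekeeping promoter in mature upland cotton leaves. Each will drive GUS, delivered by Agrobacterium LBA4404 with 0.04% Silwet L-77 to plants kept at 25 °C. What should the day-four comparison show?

The two things being compared differ in their sensitivity to handling, so identical preparation need not affect them equally. Inoculation stands in for replating, and the peroxidase reporter for the stress signal. We should suspect that this promoter will read disproportionately high and be mistaken for one that is strong at rest.

In cotyledons, LBA4404 is the choice for scarce signal, with about tenfold the activity of GV3101 and fourfold that of EHA105. Because both LBA4404 and Silwet increase wound transcription, EHA105 with 0.01% Tween 20 is the compromise for comparisons like this one. Mature leaves may differ, so first try all three strains with Tween. Measure GUS, compare the wound marker GhWRKY40 with uninoculated leaves, and use the least provocative strain that detects both promoters.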